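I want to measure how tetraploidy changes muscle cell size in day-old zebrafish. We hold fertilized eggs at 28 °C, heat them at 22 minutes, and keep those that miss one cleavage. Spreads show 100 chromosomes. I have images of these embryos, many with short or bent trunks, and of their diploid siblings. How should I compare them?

Such embryos arise when heat blocks centrosome duplication while DNA keeps replicating. Heat also causes stage-dependent damage, so your images may mix injury with ploidy effects despite correct chromosome counts.

Repeat with two minutes at 42 °C starting near 18 minutes, in the better-tolerated gap between pronuclear fusion and first prophase. Evidence for the exact minute is limited, so compare day-one morphology across starts two minutes apart. Then measure cells in normal-looking, confirmed tetraploids from the best start against stage-matched diploids, treating any remaining heat injury as a caveat.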